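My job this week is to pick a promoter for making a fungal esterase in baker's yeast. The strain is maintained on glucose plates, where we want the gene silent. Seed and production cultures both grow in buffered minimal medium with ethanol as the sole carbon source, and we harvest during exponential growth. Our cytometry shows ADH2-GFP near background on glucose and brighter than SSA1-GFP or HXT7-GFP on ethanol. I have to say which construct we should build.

Picking the brightest promoter on ethanol is the standard move, and it misleads when production follows glucose exhaustion in an unfed minimal-medium batch. ADH2 can be far weaker after that shift. Our cells, however, grow on ethanol from seed to harvest, so production involves no such shift and the reporter readings already describe our process. I can take the ranking as it stands. I will build the ADH2 construct, which should also stay repressed on the glucose plates, and check growth and esterase activity as usual.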